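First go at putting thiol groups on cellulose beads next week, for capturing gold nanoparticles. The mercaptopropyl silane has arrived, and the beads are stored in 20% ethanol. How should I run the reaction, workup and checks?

I'd graft in ethanol/water and keep the beads wet throughout, because drying can collapse their pores for good. Gold capture needs only modest thiol coverage, so mild conditions are a sensible start.

Wash about 2 mL of settled beads into 50% and then 95% ethanol. In a fume hood, add 0.4 mL of silane to 20 mL of 95% ethanol adjusted to about pH 4.5 with acetic acid, and allow 30 to 60 minutes for hydrolysis. Add the beads, mix for two hours at room temperature, then heat overnight at 60 °C under a condenser, ideally under nitrogen to limit thiol oxidation. Use a shaker or overhead stirrer, as a stir bar grinds beads. Take a second portion through everything without silane as your blank.

Wash on a frit with five 20 mL portions of ethanol, without sucking the bed dry, then step back into water. Store cold in degassed 20% ethanol and use within about a week. Dilute bleach deals with the smell on emptied, rinsed glassware, but keep it away from the beads.

Check with Ellman's reagent at pH 8, reading the supernatant at 412 nm against cysteine standards. Test the blank and final wash too, since free silane also turns it yellow and can aggregate your gold. Dry a separate aliquot to express loading per gram. FTIR is little help because the thiol band is so weak. Then tumble treated and blank beads with citrate-stabilised gold for a few hours. Success is red beads that keep their colour on washing, with more absorbance lost near 520 nm than for the blank.

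If thiol loading is low, condensation is the likely weak step. Drain the silane-soaked beads and cure at 110 °C for an hour before washing if shrinkage is acceptable. Otherwise, exchange into toluene and graft overnight at 80 °C. If thiols are plentiful but capture is poor, check the gold's coating, as PVP or thiolated PEG can block binding.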